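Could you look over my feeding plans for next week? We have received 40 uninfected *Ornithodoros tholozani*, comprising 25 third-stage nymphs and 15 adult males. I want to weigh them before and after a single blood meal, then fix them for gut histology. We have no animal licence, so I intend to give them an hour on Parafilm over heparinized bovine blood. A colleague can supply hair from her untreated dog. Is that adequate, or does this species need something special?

Your membrane plan is appropriate. The stage that needs special handling in this species is the larva, which appears too small to attach to a membrane and is therefore immersed in blood overnight. Your ticks are all third-stage nymphs or adults, which can feed through Parafilm, so go ahead as usual.

1. Keep the ticks in darkness at 25°C and 80% relative humidity until the session.
2. Arrange for heparinized bovine blood that will be at most a week old on the day. Confirm that it is PCR-negative for *Borrelia*, so that your sections come from uninfected ticks.
3. Check that the dog has had no acaricide, including collars and tablets. In a fume hood, extract lipids from its hair with 2:1 chloroform and methanol. Use that one dog throughout, since a change of donor might affect the ticks, although the evidence is slight.
4. Coat the side of the Parafilm that will face the ticks, and let the solvent evaporate completely. Leave the film intact, because needle holes are only called for with first-stage nymphs.
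5. Set up each feeder with 1.5 mL of blood at 37°C. Make sure that the blood touches the film and does not leak.
6. Weigh the ticks and load five of one stage per feeder. You will have five groups of nymphs and three of males.
7. Allow one hour, which is normally enough for these fast feeders.
8. Record engorgement and deaths among all ticks offered blood. Reweigh at a fixed interval after feeding, since soft ticks shed fluid during or soon after a meal.
9. Return the fed ticks to the holding conditions in labelled, ventilated tubes until your chosen fixation time.

Run one group first to check the equipment. If it feeds poorly, inspect the blood temperature, the coating and the contact between blood and film before loading the rest.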